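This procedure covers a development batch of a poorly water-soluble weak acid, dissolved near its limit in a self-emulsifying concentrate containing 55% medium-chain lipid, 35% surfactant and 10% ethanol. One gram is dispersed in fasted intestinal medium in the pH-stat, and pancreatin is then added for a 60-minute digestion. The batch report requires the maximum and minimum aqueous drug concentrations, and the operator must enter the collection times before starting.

Collect the maximum immediately before adding pancreatin and the minimum about 5 minutes into digestion.

1. Check the timing in a pilot where possible, covering dispersion and 5, 10, 15, 30 and 60 minutes. Use its minimum if different, because the default is supported by only one acid and its salts.
2. Draw the first aliquot as dispersion ends. Small droplets do not sediment in a benchtop centrifuge, so almost all the drug may register as aqueous.
3. Draw the second at the chosen early time and inhibit lipase without delay. Drug passes briefly into dense oil and precipitate before partly redissolving, so waiting until 60 minutes can overestimate the minimum.
4. Spin both at 9,800 g and 37 °C for 15 minutes. Leave the oil above the pellet undisturbed, as it would inflate the reading.
5. Assay unspun material and calculate 100 × aqueous / total, adjusting for enzyme and titrant because both dilute the vessel.
6. Verify that the first result approaches the total and the second lies well below. Otherwise, re-examine the time course, because an extreme may have been missed.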